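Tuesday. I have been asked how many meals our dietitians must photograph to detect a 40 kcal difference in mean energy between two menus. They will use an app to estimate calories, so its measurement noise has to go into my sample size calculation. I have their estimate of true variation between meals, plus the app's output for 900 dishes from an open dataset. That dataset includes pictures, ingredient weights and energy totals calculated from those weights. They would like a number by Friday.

I need the app's residual variance, but residuals contain the dataset's mistakes too. If k of n references are too high by E, a variance of s² becomes about s² + kE²/n. Suppose s is 100 kcal and one mistyped oil weight adds 9,000 kcal. My variance would go from 10,000 to 100,000, and I would request far too many meals. So the references come first, with the app's output left closed.

I'll list quartiles, SD and extremes for mass and each nutrient, split by split, watching for servings nobody could eat. A long tail alone won't worry me. Then I'll compare every ingredient with its usual portions and add the ingredients up against the stated totals, since an ordinary total mass could hide a corrupt entry.

For anything flagged, I'll pull up the picture. Where there is independent evidence, like an obviously misplaced decimal, I'll fix the weight and recalculate mass and all nutrients. Real feasts stay. Unrepairable records leave the corrected copy, and everything goes in a log.

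Only then do I calculate d, prediction minus reference, under both sets of labels. For each I want MAE = mean(|d|), percentage error = 100 × MAE / that set's mean reference, and Bland–Altman limits = mean(d) ± 1.96 × SD(d). I'll check the plots for lone points still driving the limits. I can't drop those just for being badly predicted, because the dietitians will meet difficult meals too.

For 80% power at two-sided 5% significance, meals per menu are roughly 16V/40². Here V is true meal variance plus corrected residual variance, assuming the app's errors are independent of true energy and similar on both menus.

Friday's memo will show both evaluations, both sample sizes and the counts repaired or excluded, and recommend the corrected figure. If the records prove sound, one calculation will do.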